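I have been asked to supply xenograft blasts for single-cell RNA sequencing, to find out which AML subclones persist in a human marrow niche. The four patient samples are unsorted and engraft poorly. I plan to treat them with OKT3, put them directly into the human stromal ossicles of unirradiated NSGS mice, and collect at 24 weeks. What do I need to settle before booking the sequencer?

The sequencing depends on mice living long enough to grow leukemia, so the route comes first. In this host, brief OKT3 treatment controls T cells after intravenous injection, but direct delivery lets them expand with roughly half of samples like mine. Why is unresolved. Graft-versus-host disease could leave me with an early harvest of T cells and no subclones to compare.

I will therefore give 1 µg OKT3 per million cells for 15–30 minutes, skip the wash, and inject 0.4–1.0 million cells by tail vein once the ossicles are 6–8 weeks old. The cells will find the ossicles themselves. I should budget for about two of the four samples engrafting.

Labs differ on this, and some see faster grafts with direct injection. I'll check by splitting my most T-cell-rich preparation between routes, with three mice each, following blood CD3 every 2–4 weeks and comparing ossicle grafts at harvest.

Weak grafts sit mainly in ossicles, so I'll process those separately and confirm myeloid markers before making libraries. The sequencing cohort gets intravenous cells.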